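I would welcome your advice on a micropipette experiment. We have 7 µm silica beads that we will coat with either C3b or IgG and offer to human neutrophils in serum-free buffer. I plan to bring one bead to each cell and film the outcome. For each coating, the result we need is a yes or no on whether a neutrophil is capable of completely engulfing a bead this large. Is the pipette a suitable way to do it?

Yes, it is. Trouble arises when people use pipette recordings to claim that two coatings are taken up equally efficiently. Neutrophils can pull in C3b and IgG beads with similar mechanics and still leave a greater share of bound C3b beads outside in suspension. Measuring that share calls for a suspension assay with external quenching.

You are asking whether a cell can engulf the target at all. A clearly completed engulfment answers that, however often it would occur in a shaken tube and whether or not firm contact helped it begin.

Choose healthy, resting cells and hold each with gentle suction. Bring a bead into contact, release it once it adheres, and keep filming until the cup has closed or clearly stalled. Focus through the bead to check that the cell surrounds it. Alternate the coatings so that both meet cells of similar age, and offer some smaller IgG beads to show that the preparation is active. Go ahead with the pipette, and record a yes for each coating that gives complete enclosure.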